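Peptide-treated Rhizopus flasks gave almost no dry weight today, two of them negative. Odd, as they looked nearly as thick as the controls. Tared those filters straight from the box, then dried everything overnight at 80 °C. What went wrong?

Most likely your tares were too high. Filters straight from the box hold moisture that the oven drives off, and that loss can cancel a small biomass and give negative weights. Your controls will be underestimated too.

Weigh five unused filters from that box, rinse and dry them like the samples, and reweigh. Adding their average loss to each result gives a rough rescue. If they barely change, check balance drift and whether you weighed the samples warm. Treated mycelium may also really weigh less, since fluffy growth looks deceptively thick.

Next time, rinse the filters, dry them to constant weight at 80 °C, and cool them in a desiccator before both weighings. Include blanks, and use glass fibre filters or more culture if you expect only a few milligrams.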